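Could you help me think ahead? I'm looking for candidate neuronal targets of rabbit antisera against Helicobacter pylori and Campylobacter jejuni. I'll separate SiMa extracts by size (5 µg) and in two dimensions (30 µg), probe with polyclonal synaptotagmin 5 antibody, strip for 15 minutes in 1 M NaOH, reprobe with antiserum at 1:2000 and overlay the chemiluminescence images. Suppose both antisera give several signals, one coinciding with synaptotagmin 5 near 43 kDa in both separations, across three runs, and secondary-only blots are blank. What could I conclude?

The natural reading is that both antisera contain antibodies that recognise synaptotagmin 5, alongside several other SiMa proteins.

That would be wrong if they bound a different protein in the same position. On a size-only gel this is quite possible, because the region near 43 kDa is crowded. Your two-dimensional separation requires a match in isoelectric point as well, which removes most such coincidences, although one spot can still contain several proteins. Leftover synaptotagmin antibody could also produce an overlap, but 1 M NaOH is a harsh strip, making that unlikely. Your blank secondary-only blots exclude direct secondary binding, and also carryover if they were taken after stripping.

The remaining chance of co-migration would matter if you were claiming definitive identity, which would take binding to recombinant protein or loss of the signal after knockdown. You are looking for candidates, and a match in both separations across three runs is good evidence for that purpose. You could conclude that synaptotagmin 5 is a well-supported candidate target of both antisera.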